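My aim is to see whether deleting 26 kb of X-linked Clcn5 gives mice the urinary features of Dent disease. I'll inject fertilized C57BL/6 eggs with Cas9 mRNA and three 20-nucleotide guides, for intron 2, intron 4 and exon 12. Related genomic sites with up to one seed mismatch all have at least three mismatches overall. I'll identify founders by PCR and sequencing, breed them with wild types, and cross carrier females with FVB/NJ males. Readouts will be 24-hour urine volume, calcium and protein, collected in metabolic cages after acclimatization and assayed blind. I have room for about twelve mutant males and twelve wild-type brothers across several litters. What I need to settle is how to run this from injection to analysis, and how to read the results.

Let's start with what else Cas9 can do. Three cuts can yield partial deletions, inversions and mosaics, so we sequence the junction and confirm loss of internal exons in the founders' offspring. Off-target cutting is unlikely with those mismatches, and an unlinked mutation would segregate equally into both groups.

The FVB/NJ cross changes the background, but every son gets a C57BL/6 X, an FVB Y and F1 autosomes. Brothers are therefore matched, provided we keep the earlier breeding on C57BL/6.

Then we have collection. Funnels retain and evaporate urine, chow adds calcium, bottles drip, and acid that dissolves calcium salts can precipitate protein. Male urine also brings abundant major urinary proteins. These could blur a small difference, but are unlikely to create or hide the marked protein loss expected from failed proximal tubular uptake. We limit evaporation, exclude food and drips, and acidify only a well-mixed calcium aliquot.

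So we proceed: inject, identify founders, establish verified carriers, cross to FVB/NJ and collect from twelve acclimatized, age-matched sons per genotype. We compare daily outputs, allowing for litter and body weight, with roughly 80% power for differences of 1.2 standard deviations. We expect mutants to show higher volume, calcium and protein. With kidney ClC-5 loss confirmed and increased urinary retinol-binding or vitamin D-binding protein, that supports a Dent urinary phenotype. Low-molecular-weight proteinuria without hypercalciuria would be a partial phenotype, since calcium depends more on diet and background, whereas increased volume alone would not suffice.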